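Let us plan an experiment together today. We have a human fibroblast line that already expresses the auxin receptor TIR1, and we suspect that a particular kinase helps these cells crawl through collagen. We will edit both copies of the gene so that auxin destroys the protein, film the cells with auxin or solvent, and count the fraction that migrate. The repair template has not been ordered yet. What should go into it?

Put in a linker, a minimal degron and a short epitope such as HA. Leave out GFP unless you must watch the kinase live.

Why give up something so convenient? Your solvent control carries the tag too. A fluorescent fusion may weaken the kinase, and if crawling demands high activity, that control already behaves like a knockdown. Auxin removes the protein, migration falls no further, and you wrongly dismiss the kinase. Growth might still respond to auxin, which makes the mistake more convincing.

Everything else follows from the small tag. Enrich with a separately expressed drug marker, clone, genotype, and confirm depletion by HA immunoblot.

Then run parental and tagged cells in collagen, with and without auxin, in at least three biological replicates. Call the untreated parent P, tagged with solvent V, and tagged with auxin I. The tagging cost, 1 − V/P, should be near zero, and auxin should leave the parent unchanged. Your depletion effect is 1 − I/V.

Keep that parental comparison. The evidence blaming size is thin, and small tags can also do harm.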